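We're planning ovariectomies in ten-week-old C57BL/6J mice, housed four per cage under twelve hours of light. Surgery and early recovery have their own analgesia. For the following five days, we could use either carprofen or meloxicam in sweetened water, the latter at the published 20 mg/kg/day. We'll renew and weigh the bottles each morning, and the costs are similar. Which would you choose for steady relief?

Either way, delivery will slow whenever the animals rest. How far the concentration sinks during such a lull depends on how many half-lives fit inside it, and a record of daily consumption can't tell you that.

Your mice will drink relatively little for twelve hours, which is about five of meloxicam's 2.3-hour half-lives. Without topping up, only around 3% would remain by evening. Expect high levels at dawn, followed by late-day levels usually under the estimated therapeutic minimum of 390 ng/mL. That threshold is borrowed from dogs and cats, so daytime pain is plausible rather than proven, but you could easily record full dosing while leaving hours uncovered.

I'd take carprofen to your veterinarian, because stable exposure by this route is better supported. Meloxicam's gaps persist even when the mice drink exactly what you intend, and neither sweetener nor fresh bottles closes them. Moreover, five days at that published dose can inflame the stomach and intestine. Females like yours are particularly vulnerable to substantial weight loss, and some can develop peritonitis.

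Confirm that carprofen controls pain after ovariectomy, and include treated, unoperated mice so that you can recognise drug effects on your pain measures. If your exact regimen hasn't been validated, check gut histology and sample plasma at the end of the day as well as the end of the night.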